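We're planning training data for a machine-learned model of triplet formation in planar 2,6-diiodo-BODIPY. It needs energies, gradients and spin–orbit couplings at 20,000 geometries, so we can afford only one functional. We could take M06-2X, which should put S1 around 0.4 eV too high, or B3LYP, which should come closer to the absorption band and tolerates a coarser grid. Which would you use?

The accuracy you quote belongs to the state that absorbs, but the process you want also depends on whatever mixes with it. Choosing on one energy can conceal a much larger error in the gaps that control that mixing.

In your dye, the low ππ* states scarcely couple among themselves. They couple strongly to high iodine lone-pair states, whose charge-transfer character leads B3LYP to underestimate them by over 1 eV. A gap half its proper size gives about four times the mixing, and your model would faithfully learn that, probably overstating how readily triplets form.

I'd take M06-2X, because placing those partners correctly matters more than fitting S1. Before generating the set, compare it with ADC(2), using ten or more roots per spin, enough to reach both iodines' lone-pair states and the lowest C–I σ* states. Check some geometries bent out of plane too. Train on all the strongly coupled states, perhaps six excited singlets and ten triplets, and keep B3LYP for a separate absorption spectrum.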